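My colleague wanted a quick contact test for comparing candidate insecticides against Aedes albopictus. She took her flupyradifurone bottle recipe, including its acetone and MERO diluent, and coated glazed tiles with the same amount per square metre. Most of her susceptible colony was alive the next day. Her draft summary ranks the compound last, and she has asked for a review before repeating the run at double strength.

Doubling the dose is the natural next move, but it will probably fall far short. Insecticides that need MERO can be around 10 to 200 times weaker on tiles than in bottles, so her ranking may reflect the assay. She should first fix the adjuvant level, trying 2000 ppm and checking survival on MERO alone. She should then run fivefold dilutions from 500 to about 0.006 mg/m², with bottles alongside. Evidence across species is scant, so she needs that curve before judging the compound.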